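In male accessory glands of the fruit fly *Drosophila willistoni*, globules in the lumen (the central cavity) are hard to detect with the neutral lipid dye LipidTox in intact glands, but stain once the gland is punctured. Scoring only intact glands can therefore record a false absence, and so a false evolutionary loss.

The likely explanation is that the gland wall limits dye entry, although puncturing might instead make the dense secretion easier to stain or image. Opening the gland is the right check either way. More intact specimens cannot rule out this error, and neither can good staining in relatives.

To check a faint or negative species:

1. Stain a few intact and punctured glands alongside a known positive species treated the same way. A workable recipe for mature virgin males is 4% paraformaldehyde for 20 minutes, then LipidTox at 1:50 in phosphate-buffered saline (PBS) for one hour, followed by confocal imaging.
2. Examine the glands by bright-field and differential interference contrast (DIC) microscopy, and confirm that opened glands retain their contents. These methods reveal poorly stained globules but cannot identify lipid.
3. If opened glands stay dark, stain others, also opened, with LysoTracker Deep Red at 1:100 in PBS for one hour. This dye gives the same pattern as LipidTox across the species discussed here. It checks for dye-specific failure but is not lipid-specific.

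If only opened glands stain with LipidTox, score the structures as present and open that species routinely. If exposed contents stay dark with both dyes while the positive control stains, report no detectable neutral lipid structures. If contents are lost, the control fails or the dyes disagree, score unknown and repeat.

Not every negative is false. *D. virilis* and *D. mojavensis* show little or no staining even after opening, although *D. mojavensis* has spheres visible by DIC.

Neutral lipid dyes also miss the corresponding structures in the reproductive tract of mated *D. melanogaster* females, where a fluorescent protein tag reveals them. Whether puncturing helps there isn't established, so use the tag. Sample promptly after mating, because the structures largely break down within an hour.

Whether the problem extends to other closed organs, or to dyes such as Nile Red and BODIPY, isn't established. In those cases, compare a few intact and opened samples before trusting a negative.

Intact staining is enough to score presence when the signal is clear, as in male glands of *D. melanogaster* and *D. pseudoobscura*. Puncturing is also unnecessary when you need only the shape or location of structures already visible by DIC or a tag. Otherwise, score an intact gland's negative as unknown until you have stained opened glands.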